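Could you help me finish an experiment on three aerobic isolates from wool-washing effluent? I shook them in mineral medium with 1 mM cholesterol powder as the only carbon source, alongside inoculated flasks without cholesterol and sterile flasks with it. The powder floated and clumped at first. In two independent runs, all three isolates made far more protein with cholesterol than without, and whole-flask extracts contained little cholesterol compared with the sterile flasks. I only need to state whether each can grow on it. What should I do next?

You can analyze the flasks you have and write this up. Powder becomes a concern when a culture fails to grow, because some strain–steroid pairs need a particular carrier. Before accepting such a failure, I would compare no carrier, methyl-β-cyclodextrin and tyloxapol. All your isolates grew and removed cholesterol in both runs, however, so you have no negative that could be false. One reproducibly successful condition answers your question.

First, calculate net growth for each isolate and run by subtracting protein in the cholesterol-free flask from protein in the cholesterol flask.

Next, divide the cholesterol left in the culture by that in the sterile flask, and subtract the ratio from one. This is the fraction removed. Because you extracted whole flasks, leftover clumps are already counted. Look over the same chromatograms for accumulating metabolites.

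Finally, report both quantities with their spread, and state that each isolate used cholesterol as its sole carbon source when given 1 mM powder without carrier. Keep the claim to cholesterol, since another steroid would need its own test.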